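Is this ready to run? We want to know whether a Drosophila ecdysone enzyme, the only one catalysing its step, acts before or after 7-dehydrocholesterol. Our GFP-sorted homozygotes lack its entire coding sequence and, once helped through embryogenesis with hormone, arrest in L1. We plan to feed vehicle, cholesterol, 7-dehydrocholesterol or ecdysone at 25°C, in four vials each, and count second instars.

You are letting an early sign of improvement stand for rescue, which misleads when a small benefit can satisfy the readout while the real fault remains. A trace of additive, for example, can steady a thawed protein's light scattering while saving almost none of it.

In RNAi larvae, early precursors can produce one molt without bypassing the defect, probably because extra substrate pushes through surviving enzyme. That route needs some activity at the affected step. Your deletion leaves none, so compounds upstream of the block should have no way through.

Go ahead and compare L2 counts with vehicle. If 7-dehydrocholesterol permits molting and cholesterol doesn't, the enzyme acts between them. If only ecdysone works, that points to a step after 7-dehydrocholesterol.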